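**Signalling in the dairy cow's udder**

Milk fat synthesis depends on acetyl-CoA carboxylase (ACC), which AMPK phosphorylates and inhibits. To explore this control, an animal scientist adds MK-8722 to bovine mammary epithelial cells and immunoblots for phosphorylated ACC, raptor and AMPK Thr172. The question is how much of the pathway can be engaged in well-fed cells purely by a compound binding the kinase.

More drug does not give a clearer answer. Towards 10 µM, MK-8722 can hinder mitochondrial ATP production, so accumulating AMP stimulates the kinase too and exaggerates the apparent effect of binding. Test concentrations spanning 0.1–10 µM, and adopt the minimum that yields strong ACC and raptor bands with Thr172 resembling the untreated control. Read increasing Thr172 as a caution that energy stress may have begun. About 1 µM or less is a reasonable expectation, but it is borrowed from other cells and needs confirming in bovine cultures.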